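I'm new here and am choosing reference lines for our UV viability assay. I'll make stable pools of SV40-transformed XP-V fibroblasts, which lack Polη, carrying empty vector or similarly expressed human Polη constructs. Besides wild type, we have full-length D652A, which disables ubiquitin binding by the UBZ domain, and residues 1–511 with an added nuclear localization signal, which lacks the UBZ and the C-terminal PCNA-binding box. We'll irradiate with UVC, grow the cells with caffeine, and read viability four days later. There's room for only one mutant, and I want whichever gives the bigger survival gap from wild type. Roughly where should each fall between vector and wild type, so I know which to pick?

We might expect the truncation to be worse because it loses two interaction sites, but we should look at what each protein keeps. Residues 1–511 contain the whole catalytic domain, roughly the first 430 residues, and the internal PCNA-binding motif around 437–444. The added localization signal replaces the one lost with the tail. We therefore have an active nuclear polymerase that can still engage PCNA and bypass thymine dimers.

It will probably form nuclear foci poorly, but we are measuring survival over four days, and transient access to stalled forks may be enough for that. Expression from a stable transgene, often above the native level, should further compensate for weak recruitment. That could put the truncation uncomfortably close to wild type.

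Would D652A then have to do at least as well? That follows only if the tail contributes nothing but helpful binding sites. It is also a regulatory region, with other partners and modification sites that govern access to PCNA. D652A keeps all that while losing the ubiquitin contact that normally helps the full-length protein engage at damaged forks. The truncation may escape both the regulation and the need for that contact. This mechanism is an inference, but it gives us reason to expect the point mutant to rescue less well, although its intact active site should keep it above vector.

Unequal abundance shouldn't decide the comparison, since expression is similar, and pools average out integration effects. Caffeine preferentially sensitizes cells with deficient bypass, so it widens our window without creating a large defect in a construct that bypasses adequately.

Let's use D652A. With vector at 0 and wild type at 100, we should expect D652A around 30–60 and the nuclear 1–511 construct around 80–100. We can be moderately confident of that order, while the numbers are rough estimates that will move with UV dose.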